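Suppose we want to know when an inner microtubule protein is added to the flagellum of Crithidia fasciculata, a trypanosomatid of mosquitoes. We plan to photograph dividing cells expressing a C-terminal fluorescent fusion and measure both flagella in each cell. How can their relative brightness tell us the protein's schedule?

Background-subtracted brightness per micrometre is proportional to fusion density multiplied by the fraction that has matured. Therefore, the new-to-old brightness ratio equals the density ratio times the maturation ratio.

Fast-maturing mNeonGreen brings the last factor towards one. The density, however, belongs to the fusion. C-terminal tagging disrupts old-flagellum enrichment of ponticulus proteins in procyclic Trypanosoma brucei, making similar distortion worth checking in Crithidia.

Compare mNeonGreen at each terminus, preserving the native 3′ UTR in the N-terminal line. Matching ratios throughout growth would lift my suspicion. If they differ, take the timing from antibody-stained untagged cells.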